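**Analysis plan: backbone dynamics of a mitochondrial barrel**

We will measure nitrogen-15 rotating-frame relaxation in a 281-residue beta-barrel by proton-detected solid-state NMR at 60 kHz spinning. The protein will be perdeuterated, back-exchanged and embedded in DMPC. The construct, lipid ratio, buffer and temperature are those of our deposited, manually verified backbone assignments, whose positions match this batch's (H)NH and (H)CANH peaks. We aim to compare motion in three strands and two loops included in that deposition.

**Assignment.** We will label peaks directly from the deposited shift list. Extra linking spectra become a concern when a barrel this large must be assigned from scratch, since FLYA can then be expected to place only about a quarter of the sequence confidently from the six standard 3D experiments. Here, verified assignments cover the regions of interest under identical conditions, and the peaks match. No sequential assignment spectra or automated assignment runs are needed.

**Measurement.** The allocation will go to the relaxation series. We will record amide-detected spectra at a range of spin-lock durations, holding the spin-lock field, spinning rate and sample temperature constant.

**Fitting.** For each resolved, assigned peak, we will fit the intensity to I(t) = I(0) exp(−R1ρ t), where t is the spin-lock duration. Rate uncertainties will be estimated by Monte Carlo resampling with the measured spectral noise.

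**Reporting.** We will plot the rates against the deposited residue numbers and compare the three strands with the two loops.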